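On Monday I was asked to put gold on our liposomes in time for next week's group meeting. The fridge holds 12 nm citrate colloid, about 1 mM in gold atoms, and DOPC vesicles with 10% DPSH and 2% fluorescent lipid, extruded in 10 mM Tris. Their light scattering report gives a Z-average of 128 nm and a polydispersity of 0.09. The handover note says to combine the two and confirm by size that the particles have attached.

Before I combine anything, can the gold actually reach the sulfur? Each DPSH brings a negative phosphate along with its thiol, and citrate gold is also negative. With so little salt, they should stay apart. I could even fool myself, because the fitted vesicle peak can drift up 15 nm in an unbound mixture. The giveaways would be a separate gold peak, a Z-average down by around 15%, and polydispersity heading for 0.3.

My first job is therefore a zeta measurement in Tris. If it is negative, as I expect, everything depends on turning it positive.

I'll extrude a fresh batch at about 65:25:10 DOPC:DOTAP:DPSH by mass, keeping the dye, which should read close to +38 mV at pH 7. Then I'll pipette 100 µL at 3 mg/mL into 220 µL of stirring colloid and leave it stirring for two hours at room temperature. That ratio is just a starting point, so I'll vary it and keep the most gold I can load without clumping.

If I'm told the composition must stay, I'll take liposomes at 9 mg/mL and add 1 M HCl until their zeta potential crosses into positive values, perhaps near pH 2. They go into the gold at the same volume ratio, 50 µL every three minutes. After two hours of stirring, I'll dialyze overnight against cold Tris and check the pH. The attachment should persist. I must never put acid into the gold alone, which would aggregate in minutes.

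With bare vesicles and plain colloid as references, I'll want a Z-average up by 15–45 nm, a single peak, and polydispersity of about 0.2 at most. For the DOTAP batch, I'll also look for zeta falling to around +15 mV and a plasmon shift of about 10 nm redward once I subtract the liposome spectrum. Zeta won't help me judge the acid product.

None of that proves full coverage or Au–S bonding. DOTAP can grip gold unaided, so I'll make a thiol-free batch before I use the word covalent.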